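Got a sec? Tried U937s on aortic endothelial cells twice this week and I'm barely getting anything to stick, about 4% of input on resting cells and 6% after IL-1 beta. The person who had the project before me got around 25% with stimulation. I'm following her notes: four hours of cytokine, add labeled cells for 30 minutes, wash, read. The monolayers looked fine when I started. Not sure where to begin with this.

My first suspect is weak IL-1 beta, since it's the stimulated binding you're missing. Compare your stock with a fresh vial at 10 ng/mL and TNF alpha at 10 ng/mL for four hours, staining spare wells for VCAM-1 or E-selectin.

1. If only fresh cytokines work, replace your stock and freeze single-use aliquots with 0.1% BSA.
2. If nothing induces the markers, thaw earlier endothelial cells, ideally passage 3–6.
3. If markers rise but binding doesn't, wash gently with warm buffer containing calcium and magnesium, and check that the monolayer survives.
4. If binding still fails, thaw fresh U937s, keep them below a million per mL, and test for mycoplasma.

Photograph wells before and after washing, since wash technique rarely makes it into anyone's notes.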